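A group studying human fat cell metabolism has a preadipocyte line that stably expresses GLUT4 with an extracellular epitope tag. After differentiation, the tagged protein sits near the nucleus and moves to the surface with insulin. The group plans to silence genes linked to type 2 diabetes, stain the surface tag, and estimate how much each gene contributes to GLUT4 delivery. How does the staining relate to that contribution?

Define each response as knockdown signal divided by non-targeting signal. Let x be the response of native GLUT4 in parental cells, and y that of the tag. The tag reports on an added protein in altered cells, where even endogenous-level expression doubles total GLUT4. If it registers a fraction b of each native effect, then

y − 1 = b(x − 1) + noise.

Reading y as x assumes b = 1. Localisation, insulin response and inhibitor checks deplete no genes, so they cannot establish b.

To estimate it, silence about ten known regulators in both lines, confirm comparable depletion, and fit y = intercept + bx at each insulin dose. Measure x with a surface antibody validated in your cells, such as LM052.

Poor transfection or noise also flattens slopes, so repeat the fit for endogenous surface transferrin receptor. If only GLUT4 is flat, suspect the reporter. Dividing by a small b merely magnifies scatter.

Require b near one with scatter matching replicate noise, and retest important negatives in parental cells. Evidence for blunting comes from one mouse model, so human cells need their own comparison.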